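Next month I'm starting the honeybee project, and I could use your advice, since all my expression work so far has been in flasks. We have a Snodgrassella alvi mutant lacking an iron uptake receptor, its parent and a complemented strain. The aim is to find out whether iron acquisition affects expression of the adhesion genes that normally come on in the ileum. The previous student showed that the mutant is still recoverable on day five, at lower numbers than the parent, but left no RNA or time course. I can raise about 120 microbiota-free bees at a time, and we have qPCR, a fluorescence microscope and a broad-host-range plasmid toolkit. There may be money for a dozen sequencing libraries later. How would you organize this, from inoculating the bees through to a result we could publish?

I'd build the study around an ileum RT-qPCR time course, designed to separate altered expression from simply having fewer bacteria.

- Pilot with about 30 bees to check RNA yield and when the adhesion genes come on. Feed newly emerged bees a measured, equal dose in 5 µL of sucrose and PBS, then provide sterile syrup and pollen.
- Compare parent, mutant, complement and mock, with three cages of ten each. Sample around days two, three and five, and repeat with three independent cohorts. The cage is your replicate.
- Freeze ileums immediately, pooling within cages if needed. Extract DNA for bacterial load and RNA for adhesins, an iron-starvation marker and two validated bacterial reference genes. Include no-RT controls.
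- Use extra bees at the most informative time for CFU and FISH, to see whether the mutant still lines the ileum wall.
- If adhesins stay low and the mutant isn't growing, it may be too starved to induce anything. Give parent and mutant an unrelated inducible reporter, and feed inducer or vehicle to separate groups early and at that time. An early response lost only in the viable mutant suggests quiescence.
- Test iron directly with chelation and add-back in culture, then dietary supplementation in bees.

Save the twelve libraries for three strains with four replicates at one time, depleting both bee and bacterial rRNA.

A publishable result would be an expression change that persists at comparable bacterial loads, reverses with complementation and responds to iron. To claim specific regulation, also show that the mutant still grows or induces other genes. Check plasmid retention during the pilot if the complement depends on one, since loss can masquerade as failed rescue.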